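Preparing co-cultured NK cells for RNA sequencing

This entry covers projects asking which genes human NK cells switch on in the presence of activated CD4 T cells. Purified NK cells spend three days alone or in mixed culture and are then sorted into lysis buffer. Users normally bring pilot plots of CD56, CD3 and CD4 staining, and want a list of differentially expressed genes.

1. Label purity-checked NK cells before mixing (5 µM CFSE, 10–15 minutes, room temperature), then quench and wash. Co-culture can make them CD3-positive and CD4-dim, so identity must be recorded beforehand.
2. Harvest with EDTA and pipetting, because attached T cells contribute RNA.
3. Sort live CFSE-positive singlets from every condition, confirming CD56. Keep CD3-positive and CD4-dim cells, since excluding them can discard a third or more, probably those carrying contact-induced transcripts.
4. Record the fraction conventional gating would reject, because its effect on expression results remains unproven.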